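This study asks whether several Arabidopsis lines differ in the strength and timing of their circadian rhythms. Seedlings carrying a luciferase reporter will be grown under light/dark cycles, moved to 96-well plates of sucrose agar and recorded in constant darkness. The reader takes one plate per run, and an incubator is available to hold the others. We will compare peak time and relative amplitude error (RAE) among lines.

Load each plate late on the day its recording begins, and start at that dusk. Stagger sowing so that all seedlings are about six days old. Additional light/dark cycles in the wells can progressively damp rhythms, increase failed fits and delay phase by roughly an hour each over the first few days, so a queue could mimic line differences. Evidence is limited, but age-matched controls held for zero to three cycles provide a check. Because averaging only successful fits hides the weakest seedlings, report percentage failure and (sum of fitted RAEs + number of failures) / total seedlings. Higher means weaker.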